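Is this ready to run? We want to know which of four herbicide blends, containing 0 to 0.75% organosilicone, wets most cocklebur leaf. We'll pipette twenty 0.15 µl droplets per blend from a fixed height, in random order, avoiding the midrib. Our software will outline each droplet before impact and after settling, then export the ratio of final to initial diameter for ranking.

I paused at the export, which keeps only a quotient whose two terms could both depend on the blend. Whenever a baseline responds to the variable under test, dividing by it distorts the trend. Microbiologists meet this when they give a reference culture the same regulator and inducer as their test culture: the reference gene's output can drop, flattering every result scaled to it.

Your baseline, the initial diameter, is liable to move upward instead. Surfactant droplets from a pipette can carry air bubbles, and qualitative evidence links these to higher concentrations. They add size without liquid, so your ratio could decline as wetted area increases, and you'd reject the best blend.

Change the analysis before you start. Save the images and both diameters, measure wetted area from above at a common settled time, and rank by area at your fixed volume. For normalising, use (6V/π)^(1/3), or 0.660 mm. Flag droplets that exceed this by more than the scatter in your surfactant-free blend, and look for bubbles in them. If you see none, weigh a batch to check delivery. Finally, repeat the area ranking using only bubble-free droplets, since bubbly ones can burst and cover extra leaf.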